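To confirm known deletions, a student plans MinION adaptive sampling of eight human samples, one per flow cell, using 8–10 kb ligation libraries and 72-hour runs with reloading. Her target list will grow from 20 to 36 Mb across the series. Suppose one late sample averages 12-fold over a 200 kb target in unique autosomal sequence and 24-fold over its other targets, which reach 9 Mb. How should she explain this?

The first consideration is whether the growing target list could lower depth. Adaptive sampling becomes less efficient when pores spend more time on accepted molecules, but 20 to 36 Mb is only about 0.6 to 1.2% of the genome. Nearly all molecules are rejected in either case, so the effect on depth should be modest. More decisively, the 12-fold and 24-fold figures come from the same sample on the same flow cell. List size, pore loss and reloading affect both alike and cannot selectively halve one target.

The size of the individual target is a separate possibility. A molecule is accepted or rejected on its first few hundred bases, so one that starts outside a target and runs into it may be lost. This reduces coverage near the boundaries over about one read length. With 8–10 kb fragments, the loss across 200 kb is roughly 5% or less, and smaller still if the target is padded. Halving the average would require a target about as short as the reads. Poor mapping is also unlikely to remove half the coverage in unique sequence read at this length.

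The 12-fold average represents roughly 250 to 300 reads where twice as many were expected, far beyond sampling noise. She should explain it as a heterozygous deletion spanning all or nearly all of the 200 kb target, with one copy giving 12-fold and two copies giving 24-fold. She can corroborate this by checking that it matches the sample's known deletion, that heterozygous variants are absent across the interval, and that any reads spanning the junction join the expected breakpoints. If the breakpoints lie outside the target, a wider window would be needed to define them reliably.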